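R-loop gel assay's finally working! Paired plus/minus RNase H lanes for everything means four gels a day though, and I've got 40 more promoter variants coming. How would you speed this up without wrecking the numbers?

I'd screen with untreated lanes and save the full pairs for the variants that matter, which nearly halves the lane count.

1. Check your existing data first. If the signal left after RNase H is small and steady, total shift is a fair proxy. If it varies as much as the differences you care about, keep the pairs until you know why.
2. Run each new variant paired once, then do two further independent replicates untreated. Keep pairing any with a resistant band, especially G-rich ones. Quadruplex-containing R-loops can partly survive mild digestion, so subtraction may undercount them. Labs differ on this, so check that the band clears with longer digestion at 37 °C and vanishes with ITP plus GMP replacing GTP before counting it.
3. Set up in strips or plates with a master mix and a multichannel, using equal template concentrations and fixed start and stop times.
4. Use 20 to 26 well gels, precast or batch-cast, and run two or more at once. Check that the narrower lanes still resolve your shift.
5. Put the same reference construct, plus and minus RNase H, on every gel, and spread replicates across days and lane positions.
6. Quantify shifted signal as a fraction of total template in each lane, using one saved analysis layout and unsaturated scans.

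Try the new format on about six known constructs, then confirm hits and close calls with three fully paired replicates. An S9.6 dot blot is worth considering for hundreds of variants, but validating it for 40 would probably save little.

Keep an aliquot of each reaction to measure RNA output, since a stronger promoter can give more R-loop simply by making more transcript.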